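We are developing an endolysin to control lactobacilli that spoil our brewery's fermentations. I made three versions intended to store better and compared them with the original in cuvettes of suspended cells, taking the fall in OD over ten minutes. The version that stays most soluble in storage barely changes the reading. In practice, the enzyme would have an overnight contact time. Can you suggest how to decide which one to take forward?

Keep the soluble version in contention. Your process allows all night, while your assay rewards only a quick start. A modified endolysin can leave turbidity untouched for an hour or longer, then lyse cells rapidly and reach much the same kill as the original.

1. Extend the measurement to at least three hours, continuing until clearing ends. This matters most. The figure has little support across different enzymes, so adjust it once you've seen your slowest candidate finish.
2. Dose all four equally into cells near OD 0.6, alongside untreated cells. Read each minute and mix briefly every five.
3. Correct for the untreated cells' decline and fit completed curves with OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. Here A1 and A2 are the high and low levels, t0 is the midpoint and τ describes the spread.
4. Compare lag (t0 − 2τ) and maximal rate ((A1 − A2)/(4τ)) as separate properties.
5. Count colonies from treated and untreated samples at about one and three hours.

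A candidate that trails at the first count but catches up by the second may suit overnight use.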